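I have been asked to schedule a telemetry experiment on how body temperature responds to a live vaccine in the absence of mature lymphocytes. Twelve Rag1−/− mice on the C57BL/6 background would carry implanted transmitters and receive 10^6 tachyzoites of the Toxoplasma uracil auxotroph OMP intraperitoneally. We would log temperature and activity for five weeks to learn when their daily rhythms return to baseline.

I won't get a recovery curve from this design, because that inoculum kills these mice in two to three weeks. OMP multiplies in them while staying dependent on uracil, so a stock that fails to grow in plain medium gives me no protection.

I could stop recording by day 12, but the question is about recovery. That means changing the strain or dose. I'll try cps1-1, which Rag1−/− mice reportedly tolerate, and pilot it before anyone implants a transmitter.

I need about four knockouts and four wild-type controls, given the planned dose intraperitoneally. They must be watched beyond day 21 with humane endpoints, so I'll cover our full five weeks. From any that sicken, I'll count peritoneal parasites, wash them, and reculture them on fibroblasts for three days with and without 300 µM uracil.

Growth without uracil will mean replacing the stock. Illness with parasites that still need uracil will mean another strain or dose and another pilot. If the mice stay well, I'll book the surgeries.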